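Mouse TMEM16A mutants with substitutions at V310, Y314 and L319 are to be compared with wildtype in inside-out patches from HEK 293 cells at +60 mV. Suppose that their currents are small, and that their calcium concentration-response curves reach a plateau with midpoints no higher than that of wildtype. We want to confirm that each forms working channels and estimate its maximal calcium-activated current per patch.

Saturating calcium will be the activator for all constructs. A different control is needed when a calcium-site mutation prevents calcium from opening the channel, as with D734R, which stays silent at 10 mM and is revealed by millimolar cadmium. The present mutants have undiminished calcium sensitivity. A concentration that saturates wildtype will therefore saturate them too, whatever makes their currents small, and the much weaker cadmium offers no advantage.

Each patch will be recorded at +60 mV in calcium-free solution, then in 100 µM calcium, and again after washout. The response will be the current in calcium minus the calcium-free baseline. Wildtype and untransfected patches will follow the same schedule, with measurements taken at a consistent time after excision.

A reversible response above the untransfected background will establish function. Amplitudes will be reported without assigning a cause, because patch current depends on channel number, conductance and open probability together. We will use the response in saturating calcium as the maximum for each patch and compare those values across constructs.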